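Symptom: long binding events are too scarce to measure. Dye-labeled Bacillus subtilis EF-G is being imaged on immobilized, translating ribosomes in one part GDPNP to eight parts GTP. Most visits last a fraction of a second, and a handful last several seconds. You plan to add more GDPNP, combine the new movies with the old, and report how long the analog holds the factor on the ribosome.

Keep the movies from different mixtures separate. Extra GDPNP may make long events several times longer as well as more common, so a pooled lifetime would depend on which movies you included. Bound EF-G appears able to lose the analog and take up another nucleotide without leaving. GTP lets it hydrolyze and depart, whereas another GDPNP renews the stall. This is inferred from kinetics, so test it for your factor.

1. Prepare at least three GDPNP:GTP ratios, such as 1:8, 1:1 and 3:1, with the same total nucleotide. Add a GTP-only control.

2. Estimate the longest dwell from τ ≈ τ0(1 + aR). R is the ratio, 1/τ0 is the analog's dissociation rate, and a is its capture efficiency relative to GTP. Set a = 1, scale from your existing events, and allow a twofold margin because the formula is unvalidated.

3. Dim the laser until the bleaching lifetime approaches ten times that dwell, or correct with 1/τ = 1/τobserved − 1/τbleach. Record for several minutes and treat truncated events as censored.

4. If you can detect ribosome steps, set aside unproductive visits, which stay brief and dilute the slow fraction.

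5. Fit each mixture by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). Give each its own slow lifetime τslow and slow fraction f. Do not fix f at the analog fraction.

6. Compare the fits. A rise in f alone fits departure with analog still bound. A rise in τslow too supports exchange, and each lifetime must then be quoted with its ratio. Inspect long events for fluorescence gaps, which could mean that a second protein replaced the first.

7. Collect the remaining data at the ratio that yields the most complete long events per movie. This may be below the highest ratio, because longer stalls and bleaching offset the larger fraction.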